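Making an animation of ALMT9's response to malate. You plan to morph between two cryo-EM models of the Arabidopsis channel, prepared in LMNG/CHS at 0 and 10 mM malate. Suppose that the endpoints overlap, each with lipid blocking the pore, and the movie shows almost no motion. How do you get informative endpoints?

Such models come from particles carrying cholesteryl hemisuccinate (CHS), whose succinate occupies malate sites despite the added ligand. Their overlap therefore cannot show that voltage is the missing ingredient.

Repurify entirely without CHS, going from 2% dodecyl maltoside to 0.005% LMNG. Image both malate conditions and classify them identically on density in the pore and lateral fenestrations. The malate sample yields an unplugged minority, though that alone proves neither activation nor conduction. Animate the plugged and unplugged classes under those names, and display the pore contents, since the backbone may scarcely move.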